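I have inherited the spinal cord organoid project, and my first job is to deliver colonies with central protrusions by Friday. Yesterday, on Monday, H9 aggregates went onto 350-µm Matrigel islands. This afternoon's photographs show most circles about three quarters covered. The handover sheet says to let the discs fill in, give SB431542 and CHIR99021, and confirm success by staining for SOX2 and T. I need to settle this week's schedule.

I should induce today. My islands are past half coverage and still have bare matrix, which is the state that favors protrusion. If I let them fill, I will mostly get domes. Those would probably still have SOX2 centrally and T at the edge, so the sheet's check would pass a failed batch.

I will start 10 µM SB431542 with 3 µM CHIR99021 now and renew it daily for three days. On Friday, I will judge shape from confocal side views, looking for a distinct projection on a flat base.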